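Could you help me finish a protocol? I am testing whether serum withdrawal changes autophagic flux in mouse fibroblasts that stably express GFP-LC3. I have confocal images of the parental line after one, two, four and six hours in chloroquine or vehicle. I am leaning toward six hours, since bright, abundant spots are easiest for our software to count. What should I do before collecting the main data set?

First find out how long you can treat before chloroquine changes counts in cells without autophagy. It can recruit LC3 to endolysosomal membranes, and parental images alone cannot distinguish those spots from autophagosomes.

Put your reporter into a matched FIP200 knockout and verify that it lacks appreciable autophagy. Run both lines through drug and vehicle time courses, with and without serum, adding a 30-minute sample. Track viability and lysosomal impairment, and repeat on three separate occasions.

Plot the drug-minus-vehicle difference in mean spots per cell. Your window opens when lysosomes are impaired and the parental difference is consistently positive. It closes when the knockout's difference begins departing from zero, or earlier if spots merge or cells decline. Select one time within it for both media, however much brighter six hours looks. Check that the knockout's confidence interval at that time excludes an effect that would alter your answer.

Chloroquine may offer no window, in which case change the dose or inhibitor. Finally, confirm the serum result with lysosomal protease inhibitors, timed by the same procedure.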